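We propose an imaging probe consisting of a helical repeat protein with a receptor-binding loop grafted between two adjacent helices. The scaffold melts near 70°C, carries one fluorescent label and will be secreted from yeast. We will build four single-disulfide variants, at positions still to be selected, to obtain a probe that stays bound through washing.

**Review.** Disulfide formation would be doubtful in the cytoplasm, but secretion supplies the oxidising conditions.

My concern is that the only stated qualification of the scaffold is a property that precedes its real work. Preliminary properties often remain normal when the harder step is defective, and so inspire too much confidence. In virology, an inhibitor can spare cytomegalovirus binding on ice while reducing retention in the warm. The cold test possibly captures a first contact and misses the firm grip.

Here, thermal stability is the lenient test and accurate loop placement is the firm grip. If the authors infer one from the other, they will probably cluster their variants around the loop, and could overlook the slowest-dissociating probe.

In small grafted bundles, even comparably stable ones, a disulfide lying wholly in the distant scaffold can improve affinity more than tenfold and surpass those beside the motif. It probably acts by moving the helices. Data are few, and repeat proteins pack differently, so I ask for a test. Assign one variant to the far ends of the loop-bearing helices, one to the junctions, one to a loop-to-helix link, and one to another scaffold site. Treat none as a neutral control. Exclude disulfide-linked dimers, measure all four against the parent, and rank them by KD and off-rate.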